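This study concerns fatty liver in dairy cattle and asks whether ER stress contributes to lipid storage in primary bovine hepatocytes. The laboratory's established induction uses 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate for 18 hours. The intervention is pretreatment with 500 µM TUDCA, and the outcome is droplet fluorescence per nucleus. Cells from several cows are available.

Palmitate loads that maximize steatosis can conceal a chaperone effect that is plain at lower loads. A null result in the established cocktail alone would therefore be inconclusive.

We will cross four palmitate levels (0, 50, 100 and 200 µM) with the presence or absence of thapsigargin and of TUDCA. Oleate will remain at 25 µM to supply material for storage. Carrier, TUDCA-only and thapsigargin-only controls bring the total to 19 groups, run in triplicate.

Within each level, F will denote fatty acids alone, S their combination with thapsigargin, and R that combination with TUDCA. We will report the stressor's share, (S − F)/S, and the fraction rescued, (S − R)/(S − F), omitting the latter when S is near F.

The working range is not established for these cells. A pilot will identify the lowest load at which S clearly exceeds F, and this will be the primary comparison in the remaining animals. We will verify stable nuclear counts and suppression of CHOP and spliced XBP1 at about 4 hours. Rescue restricted to low loads will support an ER stress contribution at those loads, allowing that TUDCA has other actions.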